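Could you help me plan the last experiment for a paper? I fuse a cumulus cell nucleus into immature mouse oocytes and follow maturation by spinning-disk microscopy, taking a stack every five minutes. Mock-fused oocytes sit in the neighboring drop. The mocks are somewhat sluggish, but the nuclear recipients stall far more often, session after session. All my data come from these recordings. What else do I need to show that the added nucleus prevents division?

You need to see the stall in oocytes that were never recorded. An added nucleus may make imaging more harmful, which neighboring mocks cannot control for, and their sluggishness already hints at stress.

Leave half of each group in the incubator, otherwise treated identically. Score polar bodies in all four sets together, checking segregation with chromosome spreads. Subtract the recipients' division rate from the mocks' rate under each condition. Credit the nucleus itself only with the shortfall that survives without imaging. Further recordings cannot settle this, because the artifact would recur every session.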